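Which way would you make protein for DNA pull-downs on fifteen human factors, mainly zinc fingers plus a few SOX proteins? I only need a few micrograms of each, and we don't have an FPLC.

I'd make them by cell-free expression as N-terminal HaloTag fusions and capture them directly on magnetic HaloTag beads. The bead washes are your purification, so you won't need an FPLC, and you can do all fifteen in parallel.

Use a high-yield wheat germ kit, since standard reticulocyte reactions usually give only a few hundred nanograms. Human C2H2 zinc fingers also tend to show specific binding more often from wheat germ than from HEK293 lysate or bacterial translation kits. Start with 2 to 4 µg of plasmid per 50 µL reaction for two hours at 25 °C, matching the vector's promoter to the kit. Expect roughly 0.5 to 5 µg, and scale up the weak ones. Check size and yield on a gel with a fluorescent Halo ligand, using a separate aliquot because the ligand blocks capture.

Include about 50 µM zinc sulfate during expression and binding for the zinc fingers, keep 1 mM DTT in the buffers, and leave out EDTA. For SOX proteins, use poly(dG-dC) as competitor, since poly(dI-dC) competes strongly for HMG boxes. Run a tag-only control and one known binding site before committing the whole set, since a good band doesn't guarantee binding.

If long zinc-finger proteins come out truncated, try the finger array alone in wheat germ. Failing that, transfect HEK293 cells and capture from lysate after 48 hours. If isolated domains will do, E. coli is cheapest, though a safer bet for SOX domains than for long arrays: induce GST fusions overnight at 18 °C and batch-purify on glutathione beads. That's also better if your DNA is the immobilized bait and you need free protein.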